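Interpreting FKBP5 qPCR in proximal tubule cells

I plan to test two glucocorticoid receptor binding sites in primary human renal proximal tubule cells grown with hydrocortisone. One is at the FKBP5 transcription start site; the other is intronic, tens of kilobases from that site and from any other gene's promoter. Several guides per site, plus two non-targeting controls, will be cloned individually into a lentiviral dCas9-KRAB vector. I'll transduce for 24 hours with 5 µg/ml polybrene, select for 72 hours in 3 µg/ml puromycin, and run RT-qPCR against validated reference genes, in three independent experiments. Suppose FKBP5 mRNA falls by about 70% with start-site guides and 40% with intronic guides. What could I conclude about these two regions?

Let's sketch the locus, with the promoter here and the intronic site tens of kilobases away. Hydrocortisone should keep the receptor active, while the non-targeting guides account for transduction and selection.

Could KRAB simply be silencing the whole neighbourhood? Its repressive chromatin can spread, but over a few days the strong effects usually stay within roughly a kilobase or a few. To explain our intronic result, it would have to reach a promoter around ten times farther away, which is unlikely. Any repression delivered by looping would itself suggest a regulatory connection.

We might also wonder whether dCas9 obstructs polymerase within the intron. Mammalian polymerase usually gets past it this far downstream, so a consistent 40% loss across several guides is unlikely to be a roadblock, especially if guides on both strands agree.

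We can therefore conclude that both regions support FKBP5 expression in these cells under hydrocortisone. The 70% fall confirms effective promoter repression, and the 40% fall is good evidence that the intronic region acts as an enhancer. Those percentages also reflect guide efficiency, so they aren't additive shares of expression. To show that receptor binding itself is responsible, we would edit the motifs and compare hormone responses.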